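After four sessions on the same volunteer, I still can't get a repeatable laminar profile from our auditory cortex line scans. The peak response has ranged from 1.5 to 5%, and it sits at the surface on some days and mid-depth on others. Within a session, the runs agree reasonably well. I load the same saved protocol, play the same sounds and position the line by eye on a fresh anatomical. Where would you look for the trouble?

I'd look first at line placement. Agreement within sessions points to something set once per visit, and on Heschl's gyrus a millimetre or two changes the angle, tuning and veins you sample. Register the four anatomicals and overlay the lines, then work through these in order.

1. Check whether the lines cross the same patch perpendicularly. Large surface peaks suggest a pial vein, while an oblique line can put that signal at apparent mid-depth. Choose one flat, responsive target away from large veins, and prescribe it by registration to a reference anatomical.
2. Check your depth labels. With cortex under 3 mm thick, a 1 mm boundary error can turn a surface peak into a middle one. Define CSF and white matter boundaries for each session, and see whether realigning reconciles the profiles.
3. Compare shim and saturation quality, since leaked signal dilutes percentage changes and adds outside responses. Save a phase-encoded image with the bands on every visit, and measure the line's width on it, because soft slab edges can leave it far wider than the nominal gap. If it overruns your flat patch, step the gap down, into overlap if your scanner needs it, but only while enough centre signal remains.
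4. Check earphone seal, sound level and alertness, which would mainly explain amplitude. A simple detection task helps.

For a decisive test, scan twice, replan by eye and scan again, then return to the original line. If the profile changes and comes back, placement is responsible. Should automated planning be impractical, match saved screenshots in three planes or use a thin submillimetre EPI slab.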